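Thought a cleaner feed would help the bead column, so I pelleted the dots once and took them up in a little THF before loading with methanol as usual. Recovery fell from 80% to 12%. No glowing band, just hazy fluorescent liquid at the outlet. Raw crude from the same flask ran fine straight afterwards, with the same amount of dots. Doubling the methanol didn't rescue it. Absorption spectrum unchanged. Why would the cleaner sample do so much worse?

Most likely you removed the oil that holds the dots on the beads. In raw crude, the oily reaction solvent and free ligand form a separate liquid under methanol, which wets the hydrophobic beads and keeps the dots in a film. Pelleting removed most of both.

THF mixes completely with methanol, so no film forms. The dots precipitate as tiny aggregates that do not adhere on their own and pass between the beads. That explains the haze, and why more methanol did nothing. The good crude run clears the column, and the unchanged spectrum argues against damaged cores. A less likely possibility is that the wash and THF stripped some bound ligand and changed the dots' surfaces, which absorption would barely register.

To distinguish these, split a cleaned sample three ways. Keep one in THF, take one up in your reaction solvent (octadecene, if that is what you use) at the original crude concentration, and give the third that solvent plus roughly the original concentration of free ligand, since ligands such as oleylamine aid wetting. Keep THF out of the last two, and load equal amounts at your usual methanol ratio. If solvent alone restores the glowing band, the missing oil or the THF was responsible. If only the third works, ligand matters too. Should neither work, mix a little pellet into raw crude to see whether something else in it is needed.

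For routine work, I would simply load the crude, since it already gives 80%. If solids are the concern, spin them out without antisolvent and load the supernatant. For higher purity, add a short ethanol wash after the methanol wash to extract more oil and ligand, shortening it if dots escape. You can also follow the beads with a precipitation or size exclusion in toluene.

Keep that hazy effluent, because it probably contains most of your missing dots. Spin it hard, around 10,000 g for ten minutes in compatible tubes, and redisperse the pellet in toluene before it dries. If the liquid still glows, concentrate it under reduced pressure and spin again.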